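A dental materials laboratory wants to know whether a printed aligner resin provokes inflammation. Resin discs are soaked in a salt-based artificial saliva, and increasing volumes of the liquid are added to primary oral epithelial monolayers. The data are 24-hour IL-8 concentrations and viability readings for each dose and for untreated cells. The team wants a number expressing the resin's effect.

Start with what produces a reading. Let M be IL-8 in medium alone. Saliva at fraction s multiplies it by V(s), and resin dose d multiplies that by P(d,s). An extract well therefore gives

E = M × V(s) × P(d,s).

The obvious ratio, E/M, equals P only when V is 1. Yet 5–20% protein-free saliva can push V as high as roughly 15 in such monolayers, increasing with s while viability holds steady.

A resin-free blank gives B = M × V(s). Hence

V = B/M and P = E/B.

Because P can depend on s, hold total saliva fixed while varying resin dose. Division cannot recover a response hidden by near-maximal secretion, so V must also be near 1. Measure it at 1, 2.5, 5, 10 and 20%, and select the largest fraction within a tolerance predefined from control scatter.

V also depends on recipe, cytokine and model, so qualify them jointly. If every fraction fails, extract in medium or try 3D tissue, which appears to lack a consistent IL-8 rise. Support for these sizes is limited, so verify with additional donors and a known inflammatory stimulus.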